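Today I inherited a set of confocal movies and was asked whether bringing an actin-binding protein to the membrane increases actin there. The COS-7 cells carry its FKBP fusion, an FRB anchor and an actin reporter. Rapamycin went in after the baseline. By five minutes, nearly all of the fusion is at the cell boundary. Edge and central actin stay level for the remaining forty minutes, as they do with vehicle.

Can I trust this negative? I would doubt it if the fusion had stayed on the cytoskeleton, since it would never have been tested at the membrane. That would call for releasing it with latrunculin A and washing out with rapamycin present. Here it arrived within five minutes, so delivery worked and depolymerization is unnecessary.

I will plot the usual membrane-to-cytoplasm ratios for both channels, with the separate regional intensities. My report will say that recruitment succeeded and produced no detectable increase in membrane actin under these conditions.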